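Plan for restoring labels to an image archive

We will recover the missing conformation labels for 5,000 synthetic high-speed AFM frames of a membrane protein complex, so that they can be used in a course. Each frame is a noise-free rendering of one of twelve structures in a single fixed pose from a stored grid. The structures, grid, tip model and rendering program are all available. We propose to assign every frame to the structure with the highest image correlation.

Correlation fitting becomes unreliable when a molecule changes pose between scan lines. In simulated membrane-complex images containing such motion, exact-state accuracy drops by more than half, and a jitter-trained classifier and denoiser is the appropriate default. Here, all lines of a frame come from one pose, and the search can regenerate that very image. The correct candidate will match pixel for pixel, so ordinary fitting answers the question.

The analysis will proceed as follows.

1. We will render all twelve structures at every stored pose, using the original tip model and pixel spacing.
2. We will subtract the mean height from each archived frame and each candidate, and scale each to unit length as a vector of pixels.
3. We will take the dot product of every frame with every candidate. This is their Pearson correlation, and it equals one, within rounding, for the generating image.

Each frame will receive the structure and pose of its highest-scoring candidate, and those assignments will be written into the course archive as its labels.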